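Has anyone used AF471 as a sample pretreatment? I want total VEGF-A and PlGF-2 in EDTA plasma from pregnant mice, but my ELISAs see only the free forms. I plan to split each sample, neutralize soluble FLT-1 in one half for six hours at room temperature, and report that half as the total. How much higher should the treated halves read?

Best answer: Calling a reading "total" assumes that your pretreatment recovers everything. Whatever it leaves bound goes uncounted, and recovery can differ between analytes in the same tube.

VEGF-A should go up if much is bound, though not necessarily to its total. PlGF-2 may not move, making it look as though it was all free already. That is because AF471 strips mouse VEGF-A, but no detectable PlGF-2, from immobilized FLT-1. The difference is unexplained, and plasma needs its own verification.

Even ligands with overlapping sites needn't both be released by a neutralizing antibody, so check each one. Bind it to FLT-1-coated wells at 2 ng/ml for two hours, and only then add AF471 or isotype for six hours, keeping the ligand concentration unchanged. Wash and compare retained ligand. Where release is poor, switch to a validated displacer or assay the complexes themselves before reporting a total.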